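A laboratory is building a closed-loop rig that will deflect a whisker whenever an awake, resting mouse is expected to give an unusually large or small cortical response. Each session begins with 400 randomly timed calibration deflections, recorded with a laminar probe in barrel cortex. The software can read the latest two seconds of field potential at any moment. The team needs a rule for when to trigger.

Tune the synchronization band on each session's calibration trials before setting any trigger thresholds.

**1. Why does the band matter for triggering?**

The rig can separate large from small responses only as well as it predicts them. The standard index, 1–5 Hz power over 1–50 Hz power, was developed under anesthesia. In waking mice it can forfeit roughly a third of the explainable variance, making the two triggered groups more alike. Reading more probe sites is unlikely to compensate.

**2. How should the predictor be calibrated?**

Withhold 120 trials. On the layer 4 channel, calculate ratios with numerators starting at 1, 3 or 5 Hz and ending at higher values from 5 to at least 40 Hz. Pair each with prestimulus voltage level to predict the early response, and choose by five-fold cross-validation on the other 280. If time forbids a search, start with about 1–27 Hz.

**3. What should be checked before going live?**

On the withheld trials, the advantage over 1–5 Hz should exceed two resampling standard errors, and shuffling should abolish prediction. Then trigger on high and low predictions, confirming on fresh trials that the responses separate.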